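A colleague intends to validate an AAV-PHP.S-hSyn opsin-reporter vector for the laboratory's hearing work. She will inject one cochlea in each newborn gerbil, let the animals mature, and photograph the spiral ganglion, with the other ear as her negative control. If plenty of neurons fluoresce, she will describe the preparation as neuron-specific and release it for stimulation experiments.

The plan can show that neurons express the opsin, but it cannot show that they alone do. With at least one construct of this kind, neonatal injection at roughly 6 × 10^12 genome copies/mL labels most inner hair cells in the injected gerbil ear, despite hSyn. Photographs of the ganglion would miss them entirely.

She should keep a section from each turn that includes the hair cell row, and stain for reporter, parvalbumin for neurons, and calretinin for inner hair cells. The essential addition is a tally of all inner hair cells and of those brighter than the non-neural background mean plus two standard deviations. About three treated ears will do. Her control should come from an untreated animal, because virus can cross to the other side.

A blank row is persuasive only when it is intact and the neurons are labelled. A labelled row means reporting both populations and controlling for hair cells during stimulation. I recommend holding the preparation back until she has these counts.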